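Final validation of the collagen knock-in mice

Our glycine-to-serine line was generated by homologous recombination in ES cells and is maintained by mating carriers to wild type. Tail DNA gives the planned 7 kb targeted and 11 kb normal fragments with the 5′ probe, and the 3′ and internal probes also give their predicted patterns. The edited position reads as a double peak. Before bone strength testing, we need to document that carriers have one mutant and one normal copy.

Steps 1 and 2 matter most. A tandem duplication extending beyond the diagnostic sites can preserve a normal copy without changing any expected band. Evidence on how often this happens is scant, so test the line directly.

1. Examine the allele without a wild-type partner, because that chromosome supplies normal sequence regardless. Breed homozygotes or cross to a distinguishable null, then repeat the blot. Replacement leaves no 11 kb band. If homozygotes seem to be missing, check dosage before assuming that they died, since duplicated homozygotes look heterozygous.

2. Count copies by digital PCR, because sequencing peaks are only roughly quantitative. Use a target common to both versions and calculate 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Expect two copies and a 1:1 normal-to-mutant ratio after replacement, or three and 2:1 with a retained copy. On a blot corrected for loading, these correspond to a normal band at half or full wild-type strength.

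3. If either check is abnormal, sequence the genome, preferably from a homozygote, and complete the remaining steps. Duplication predicts twice the depth and roughly 50% mutant reads instead of 100%. Read its size and orientation from the depth boundaries and junctions.

4. Locate the mutant copy by pulsed-field Southern blotting, because short reads may not place it. Cut at a rare site unique to the engineered copy and compare the fragments with predictions for each order.

5. Identify the products in homozygous or knock-in/null tissue, because total collagen may appear normal. Sequence the cDNA, then use targeted mass spectrometry with labelled normal and mutant peptides, as transcript proportions need not match protein proportions. List other duplicated genes, including intronic ones, whose dosage could affect bone.

Until step 1 or 2 supports replacement, the record must say only that the mutation is present and the fragments are consistent with correct targeting.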